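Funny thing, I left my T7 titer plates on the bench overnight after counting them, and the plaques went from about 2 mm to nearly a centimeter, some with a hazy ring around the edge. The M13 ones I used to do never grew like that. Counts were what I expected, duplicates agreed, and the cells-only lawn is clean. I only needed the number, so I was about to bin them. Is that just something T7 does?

Yes, that's normal for T7. It keeps multiplying on an aging lawn, even at room temperature, so its plaques go on spreading after those of most phages have stopped. M13 only slows the growth of its host, so its plaques stop developing once the lawn matures. The hazy ring is most likely partial lysis at the advancing edge.

With agreeing duplicates and a clean control lawn, your count stands, and the plates can go in the biohazard waste. If you ever want to count or pick the next day, put them at 4°C once the plaques are a convenient size.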